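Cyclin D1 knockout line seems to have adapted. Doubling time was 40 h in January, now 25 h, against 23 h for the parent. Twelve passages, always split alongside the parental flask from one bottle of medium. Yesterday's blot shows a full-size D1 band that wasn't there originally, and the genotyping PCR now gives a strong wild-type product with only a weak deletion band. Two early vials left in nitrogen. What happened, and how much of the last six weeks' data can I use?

Your knockout has almost certainly been overgrown by wild-type cells. Adaptation cannot restore deleted DNA. Carryover from the parental flask is likeliest, although a few wild-type cells may have been present originally. With those doubling times, their ratio to knockouts rises nearly ninefold weekly, so 0.1% becomes a majority in just over three weeks.

Treat all six weeks as unsuitable for knockout conclusions unless you can verify individual experiments. Genotype or blot any saved pellets, lysates or fixed cells, and keep results whose matching samples are clean. The earliest work has the best chance, but growth records alone cannot clear it, because a substantial minority barely changes doubling time. Repeat anything important, particularly experiments showing no phenotype.

Retire the current culture and thaw one vial, with its own medium and separate handling. Test it immediately by blot and by PCR with a primer inside the deletion, using 1% and 0.1% parental DNA mixtures to establish sensitivity. STR profiling will not distinguish a knockout from its parent.

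If it is clean and doubles in about 40 hours, bank ten or more vials and recheck every few passages. If wild-type cells are present, single-cell clone promptly, keeping the slow colonies, which are likelier to be true knockouts. Leave the second vial frozen in reserve.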